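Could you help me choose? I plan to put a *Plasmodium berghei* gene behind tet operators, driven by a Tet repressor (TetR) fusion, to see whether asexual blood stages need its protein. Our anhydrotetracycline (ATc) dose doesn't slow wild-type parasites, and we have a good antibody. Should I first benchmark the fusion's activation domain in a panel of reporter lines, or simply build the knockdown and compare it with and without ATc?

People often ask whether ATc itself harms growth, but your wild type rules that out at this dose.

Your comparison does remove a whole protein from DNA, which misleads when the result is credited to just one part. In *P. berghei*, TetR alone can drive expression, so repression by ATc cannot prove that an attached domain works.

You are making no claim about that domain, though. You need a switch that supplies enough protein and then withdraws it, and Tet repression works in blood stages. Winning a reporter comparison wouldn't guarantee enough protein anyway.

Build the knockdown directly and validate it as usual. Confirm normal growth without ATc, show depletion with your antibody after treatment, and compare the growth curves. If treated parasites grow out late, check whether they have lost regulation.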